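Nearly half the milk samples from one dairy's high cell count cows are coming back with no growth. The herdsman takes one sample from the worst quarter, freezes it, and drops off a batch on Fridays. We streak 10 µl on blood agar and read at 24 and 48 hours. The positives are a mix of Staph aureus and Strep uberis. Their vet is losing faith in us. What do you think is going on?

Most likely these cows are shedding too few bacteria, too intermittently, for a single 10 µl culture, which detects about 100 CFU/ml at best. Tell the vet that 30 to 40% no growth is common in such samples.

- For low numbers, plate 100 µl as well, and replate after incubating the milk overnight at 37°C, interpreting enrichment-only growth cautiously.
- For intermittent shedding, typical of Staph aureus, take three samples a week apart.
- To avoid the wrong quarter, use a California Mastitis Test at sampling, and check for recent antibiotics.

Some infections will have cleared while counts remain high. Freezing mainly harms coliforms, so is less likely to be responsible.

Try the larger inoculum on Friday's batch, then send persistent negatives for multiplex PCR that includes Mycoplasma bovis.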